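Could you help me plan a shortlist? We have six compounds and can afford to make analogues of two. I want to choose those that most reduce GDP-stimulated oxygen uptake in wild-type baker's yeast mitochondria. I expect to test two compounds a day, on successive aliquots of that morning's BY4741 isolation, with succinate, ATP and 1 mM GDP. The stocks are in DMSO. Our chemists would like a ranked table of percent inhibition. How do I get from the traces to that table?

Ordinarily you would open each day with DMSO and divide every compound's response by the mean of the DMSO runs, but here that inflates the denominator. GDP roughly doubles respiration in the first trace from a fresh isolation, whereas later traces gain only about a quarter. Average the opening control with one later control, and an inactive compound can appear to inhibit by more than half. The opening response also varies widely, so the error changes from day to day and can scramble your ranking. Rotating the order within a day just hands the large response to something else.

Build the table this way.

1. Start each isolation with an untreated GDP trace in a clean, inhibitor-free chamber. Give it its own column, outside the inhibition calculation.
2. Record the time since isolation for every trace, and calculate stimulation as S = (rate after GDP / rate before GDP) − 1.
3. Run GDP traces with DMSO about every 20 minutes until two consecutive values agree. Hold the compounds back while S is still declining. Don't assume that resting the stock on ice does the same job, since later runs involve used apparatus as well as older mitochondria.
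4. Alternate compounds with matched DMSO controls. The settled response can persist for hours, so there should be time for repeats.
5. End with DMSO. If it no longer matches the settled controls, repeat the comparisons that lack agreeing controls on both sides.
6. Calculate percent inhibition as 100 × (1 − mean compound S / mean plateau DMSO S), using values from the same preparation.
7. Treat repeats within a day as technical replicates, and retest promising compounds on independent isolations.

Rank the compounds on these plateau values, and send the chemists the best two whose inhibition reproducibly exceeds the scatter among the DMSO runs.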